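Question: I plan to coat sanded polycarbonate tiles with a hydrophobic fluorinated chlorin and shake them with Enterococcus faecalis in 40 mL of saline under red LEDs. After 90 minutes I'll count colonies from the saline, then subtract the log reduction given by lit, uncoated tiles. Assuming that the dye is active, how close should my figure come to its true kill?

Best answer: Your blank exposes the sample to a different surface from your test, and that surface may not be passive. When a blank produces the measured effect by itself, subtraction hides part of the real one. Antiviral coatings can look useless beside bare steel, for example, because steel alone greatly reduces recovery of some viruses during long wet contact.

If your sanded plastic takes cells out of suspension, I suspect that your figure will be low, and you could discard a useful dye.

With E. coli on roughened acrylic, a hydrophobic fluorinated coating can nearly eliminate the bare surface's loss, probably because fewer cells stick. The correction then deducts something that isn't happening. Your combination may differ, so add dark runs of both tile types, with three replicates throughout. Calculate lit minus dark in log reductions for the coated tiles, then deduct the same difference for the bare ones. If the coated tiles lose many cells in darkness, recover and plate the attached cells too, and compare total survivors.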